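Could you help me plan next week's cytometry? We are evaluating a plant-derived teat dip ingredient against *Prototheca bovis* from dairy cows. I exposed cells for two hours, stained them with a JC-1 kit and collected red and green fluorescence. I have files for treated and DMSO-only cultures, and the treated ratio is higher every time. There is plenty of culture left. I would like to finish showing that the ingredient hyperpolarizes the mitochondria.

First find out what depolarization looks like in your cells. In the related *P. wickerhamii*, the uncoupler CCCP, which should collapse the potential, can raise the JC-1 ratio. That rests on one strain and protocol, and the cause is unknown. Your species may behave normally, but agreement among replicates cannot tell you. These steps are precautions rather than proven fixes.

1. Stain DMSO, ingredient and CCCP samples together under identical conditions, preferably using several CCCP concentrations. Leave some treated cells unstained to measure background.

2. Subtract background and calculate R = red/green, then F = R(sample)/R(DMSO) for each replicate. Look at each channel separately to see which moved.

3. Read CCCP before anything else, because this decides the interpretation. An F clearly below 1 provisionally supports the usual reading. With F near or above 1, assign no direction. The same goes for your existing files, which lack this control. Do not flip the scale or treat resemblance to CCCP as proof of depolarization, since the dye may not be following potential.

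4. At the same dose and two-hour exposure, test separate aliquots with propidium iodide for membrane integrity and DCFH-DA for oxidation. More oxidation makes mitochondrial involvement more plausible, but permeabilization could itself alter staining.

5. Examine the mitochondria by electron microscopy if you can. They can be damaged even when the ratio hardly moves.

6. Before claiming hyperpolarization, confirm it with a second potential-sensitive probe that passes its own uncoupler control. Neither oxidation nor morphology gives a direction.

For now, report the higher ratio and say that the assay is unvalidated in your cells and has behaved paradoxically in a related species. Should CCCP raise it too, write: "The ingredient and CCCP both increased the ratio. Mitochondria may be perturbed, but whether and in which direction their potential changed is unresolved."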